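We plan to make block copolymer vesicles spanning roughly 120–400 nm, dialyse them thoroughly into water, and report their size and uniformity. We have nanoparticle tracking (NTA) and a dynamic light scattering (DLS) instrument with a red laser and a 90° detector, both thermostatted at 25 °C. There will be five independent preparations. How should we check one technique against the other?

Leftover solvent altering the viscosity would be most people's concern, but thorough dialysis deals with that. The harder issue is that your instruments average differently, which invites rescaling one to imitate the other. If the scaling factor rises and then falls across the sample's range, it can strip away both flanks of the distribution.

For thin shells in your geometry, it tops out near 225 nm and reaches zero near 350 nm, both within your range. In extruded phosphatidylcholine vesicles, and probably for this reason, conversion leaves relative variance around 40% below the DLS polydispersity index (PDI) and does little for the means. Your polymer walls are thicker, so I can only suspect that your samples would also look too uniform.

Begin with the number-weighted distribution, the better cross-check for those lipid vesicles. Estimate it by iterative maximum likelihood from a uniform guess until chi-squared changes by under 1%. For all five preparations, calculate the mean and the variance over squared mean, with and without conversion, and set them against cumulant diameter and PDI. If the problem carries over, converted widths should fall consistently short while native ones lie on either side. In that case, report the native values with DLS, and base no uniformity claim on converted ones.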